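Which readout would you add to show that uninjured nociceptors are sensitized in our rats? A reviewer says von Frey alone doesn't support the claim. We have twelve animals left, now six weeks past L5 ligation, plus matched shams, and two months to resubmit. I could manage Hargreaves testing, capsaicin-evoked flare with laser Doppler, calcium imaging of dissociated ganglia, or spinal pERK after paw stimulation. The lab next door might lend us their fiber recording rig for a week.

I'd add calcium imaging of dissociated L4 neurons, because it separates afferent sensitization from central changes. Hargreaves and spinal pERK can't, and partial denervation confounds flare.

1. Inject DiI into the plantar skin now to identify paw afferents within L4, and allow 10 to 14 days. Run Hargreaves beforehand as inexpensive support.
2. Culture ipsilateral L4 from ligated and sham rats in parallel, imaging blind within 24 hours.
3. Apply ascending capsaicin, roughly 30 nM to 1 µM, then 50 mM KCl for viability. Compare responder fractions and amplitudes, with rat as the unit.

If your claim is specifically mechanical sensitization, fiber recording is the direct test, so reserve four rats per group if an experienced operator comes with the rig. Record from L4 dorsal root filaments, because by six weeks L5 axons may have grown around the ligature, so a paw response alone doesn't identify uninjured afferents. Without fiber recording, narrow the wording to match what you measure.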